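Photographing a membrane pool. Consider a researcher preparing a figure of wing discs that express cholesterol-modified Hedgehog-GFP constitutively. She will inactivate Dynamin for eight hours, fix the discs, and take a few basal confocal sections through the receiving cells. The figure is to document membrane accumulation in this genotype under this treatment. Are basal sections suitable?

They are. Basal sections mislead when the blocked constitutive pattern is used to locate newly made protein, since Hedgehog-GFP induced along with the block is largely punctate and lacks visible basal accumulation. This figure, however, concerns the constitutive accumulation itself, and that lies on basal membranes.

Its strength varies, so she should photograph several discs, with unblocked controls at the same depth and settings. The legend should state the expression scheme and the length of the block. She can go ahead with the basal sections as planned.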